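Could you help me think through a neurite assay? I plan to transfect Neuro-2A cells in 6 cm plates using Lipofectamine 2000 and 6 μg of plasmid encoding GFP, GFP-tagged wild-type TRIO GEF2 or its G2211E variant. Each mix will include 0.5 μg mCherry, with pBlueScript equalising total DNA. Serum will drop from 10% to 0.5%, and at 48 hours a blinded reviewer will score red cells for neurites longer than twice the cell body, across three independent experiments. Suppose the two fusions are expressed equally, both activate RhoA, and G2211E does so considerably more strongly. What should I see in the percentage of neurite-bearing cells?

Serum withdrawal encourages Neuro-2A cells to extend neurites, while active RhoA opposes this through ROCK and actomyosin contraction. Could the constructs change the amount of RhoA instead? To explain the comparison, two equally expressed proteins differing by one residue would have to alter its abundance substantially and differently. There is little reason to expect that with matched DNA and handling, and a GEF acts directly by loading existing RhoA with GTP. Unless wild type already suppresses nearly all outgrowth, the stronger activator should have the larger effect. The percentage of red cells bearing neurites should therefore be highest with GFP, lower with wild-type GEF2 and lowest with G2211E.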